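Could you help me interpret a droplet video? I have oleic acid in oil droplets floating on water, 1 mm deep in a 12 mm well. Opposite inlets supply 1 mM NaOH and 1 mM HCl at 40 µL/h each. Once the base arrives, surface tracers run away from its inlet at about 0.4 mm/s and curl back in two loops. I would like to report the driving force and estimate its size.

A hasty estimate would insert the tension difference between separate stock solutions, which is only an upper bound. Use your measured speed instead. Molar feeds can generate similar loops without surfactant, possibly by buoyancy, but yours are millimolar. Their buoyant flow and the pumping are each around 1 µm/s, hundreds of times too slow. Go ahead and report Marangoni flow from oleate formation. With viscosity μ, width L, speed u and depth h, the effective tension difference is Δγ ≈ 4μLu/h, or about 0.02 mN/m.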